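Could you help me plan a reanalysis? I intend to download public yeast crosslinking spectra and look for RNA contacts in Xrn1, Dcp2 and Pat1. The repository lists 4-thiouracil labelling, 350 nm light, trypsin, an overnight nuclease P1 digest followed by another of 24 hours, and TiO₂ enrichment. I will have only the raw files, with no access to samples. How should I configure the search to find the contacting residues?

Most people would enter +306.0253 Da, for 4-thio-UMP minus H₂S, because P1 produces 5′-monophosphates. Keep that entry, but with this protocol it is outnumbered by +385.9916 Da, which carries an additional HPO₃. Including that mass is your first priority.

1. Search the whole yeast proteome with decoys, and pick out your decay factors afterwards. Permit two missed trypsin cleavages, as crosslinked peptides usually have one or two.

2. Run one search with both adducts and an otherwise identical one without +385.9916 Da. Filter each to a 1% false discovery rate (FDR). I can't promise a net gain, so check whether new matches appear and whether their fragments cover the peptide convincingly.

3. Begin with the adducts set as cleavable, letting fragments retain +94.0167, +226.0590 or +306.0253 Da. Try a few remnant lists and take whichever yields the most matches at 1% FDR. Compare a non-cleavable search at that threshold too, since the cleavable setting has no proven edge.

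4. Open each decay factor spectrum bearing the heavier mass. If the ions put the extra phosphate on a serine, threonine or tyrosine apart from the crosslinked residue, annotate it as a crosslinked phosphopeptide.

5. Ambiguous positions need a lambda phosphatase sample and a mock-treated partner. See whether the deposit includes such a pair. If it doesn't, leave those matches uninterpreted until someone can run that control.

Why would an enzyme that leaves one phosphate give an adduct with two? That isn't known. TiO₂ may favour two-phosphate species, but that would not explain how they form. The location is clearer: the phosphate is mainly on the nucleotide, since protein phosphatase depletes ordinary phosphopeptides without displacing this adduct from first place.

You can decide without the mechanism. If +385.9916 Da contributes convincing matches, retain it even in your leanest search. If it contributes none, remove it for this deposit.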